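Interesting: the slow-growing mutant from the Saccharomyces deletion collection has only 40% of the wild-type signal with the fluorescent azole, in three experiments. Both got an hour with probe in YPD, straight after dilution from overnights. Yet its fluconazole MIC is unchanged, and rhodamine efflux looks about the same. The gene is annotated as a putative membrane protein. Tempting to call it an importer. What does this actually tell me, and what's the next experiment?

So far it tells you that the mutant accumulates less probe under these conditions, and my first suspect is growth state. An hour out of an overnight, wild type is resuming growth while a slow grower may still be in lag. In C. albicans, visible accumulation of coumarin-tagged azoles seems to need active growth, perhaps because that is when cells are making ergosterol, and the same may hold for your yeast and probe. The unchanged MIC also weakens the case for a major fluconazole importer, though brightness is a poor guide to MIC. Rhodamine only argues against increased efflux through pumps such as Pdr5.

Next, grow both strains for at least three or four doublings to an OD of about 0.5, then add probe directly to the YPD cultures and measure uptake at 5, 15, 30, 60 and 120 minutes. Avoid loading in buffer to equalise growth, as both strains may stay dark. Include an unrelated, equally slow mutant. Use flow cytometry if you can, with unstained controls, gating for live cells of similar size.

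- If the gap closes, it was recovery from stationary phase.
- If the unrelated mutant is also dim, slow growth is the likely explanation.
- If only your mutant stays dim, complement it and remake the deletion, since collection strains often carry secondary mutations.

Should it survive that, look for faster initial uptake on overexpression, competition by unlabelled azole and plasma membrane localisation. Check ergosterol too, as altered membranes can change passive entry. Before calling it an importer, you'd want to measure fluconazole uptake directly by LC-MS or radiolabel, because the fluorophore can change how a drug gets in.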